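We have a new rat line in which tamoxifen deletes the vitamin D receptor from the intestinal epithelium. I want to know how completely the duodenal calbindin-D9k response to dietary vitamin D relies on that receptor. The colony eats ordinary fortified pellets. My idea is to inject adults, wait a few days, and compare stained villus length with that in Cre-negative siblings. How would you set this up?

Staining cannot distinguish newly made protein from protein induced while the receptor was still present. Your pellets have already switched calbindin on, so leftover signal could make the receptor seem partly dispensable. Arrange for deletion to come before induction.

1. Pilot a vitamin D-free diet under UVB-free lighting, supporting calcium balance and monitoring health. Body stores may require starting with the dams. Confirm that calbindin falls and that refeeding restores it to normally fed levels.
2. Deplete both genotypes, give both tamoxifen, and verify receptor loss while the target is still low.
3. Restore vitamin D in a matched diet for the period established in the pilot. This brings back the control signal you need for comparison. Keep some rats of each genotype depleted.
4. Score strongly and weakly stained villus length separately. Subtract depleted from refed values within each genotype, then calculate dependence as 1 − (knockout increase / control increase).

Support for this approach is limited and comes from another tissue. Gut epithelium renews quickly, so carryover may be briefer here. Let your pilot set the timing, and limit your conclusion to induction.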